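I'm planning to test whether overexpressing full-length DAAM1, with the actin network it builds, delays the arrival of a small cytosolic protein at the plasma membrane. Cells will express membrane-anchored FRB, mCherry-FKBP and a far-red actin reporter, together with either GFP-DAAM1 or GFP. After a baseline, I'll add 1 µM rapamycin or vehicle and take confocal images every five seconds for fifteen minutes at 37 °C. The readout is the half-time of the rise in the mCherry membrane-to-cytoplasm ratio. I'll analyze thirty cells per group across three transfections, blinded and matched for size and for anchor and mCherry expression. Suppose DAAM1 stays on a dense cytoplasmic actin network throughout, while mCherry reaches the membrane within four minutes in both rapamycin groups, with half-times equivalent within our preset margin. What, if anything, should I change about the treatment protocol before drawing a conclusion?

A protein the size of mCherry-FKBP, about 40 kDa, should diffuse through cytoplasm at around 20 µm² per second. With only a few micrometres to travel, it meets the plasma membrane within a second or so. Recruitment that takes up to four minutes probably has a half-time of tens of seconds, so I expect most of that time to be spent on something other than travel.

The likely slow step is rapamycin delivery. The drug has to mix into the dish, cross the membrane and load a pool of expressed and endogenous FKBP that may reach several micromolar. If delivery and binding take forty seconds and travel takes one, a network that slowed diffusion threefold would move the half-time from about 41 to 43 seconds. That is less than one frame and would probably fall inside your equivalence margin.

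The other concerns about treatment are smaller. Rapamycin inhibits mTORC1, but both recruited groups receive it, and its effects on actin through mTORC2 generally need hours. The persistence of the dense network also argues against the drug dismantling it, or full-length DAAM1 remaining wholly autoinhibited. Vehicle covers solvent and addition artefacts, while your matching deals with cell size and anchor capacity. None of these controls, though, makes the half-time more sensitive to diffusion.

Raising the dose is unlikely to close the gap. You would need recruitment tens of times faster, and rapamycin's poor solubility and the mixing time would get in the way. Faster imaging alone would just describe drug entry more finely. I am fairly confident that your result would exclude a delay of tens of seconds while leaving a severalfold slowing of movement entirely possible.

I would therefore keep the rapamycin treatment as it is and conclude only that DAAM1 does not delay drug-induced recruitment beyond your margin. Before saying that the network does not hinder arrival, photobleach mCherry-FKBP within it in cells without rapamycin, imaging recovery every few tens of milliseconds, and compare with matching regions in GFP cells. That measures movement on the timescale where an obstruction should show.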